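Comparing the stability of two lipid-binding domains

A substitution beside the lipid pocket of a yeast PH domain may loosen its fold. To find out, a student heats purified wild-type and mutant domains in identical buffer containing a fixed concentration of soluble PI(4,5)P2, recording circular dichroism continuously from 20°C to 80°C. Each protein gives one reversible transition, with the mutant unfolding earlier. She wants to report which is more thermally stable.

The ordinary comparison of melting points applies. In living yeast, a pocket mutant can fail at 35°C and grow at 37°C, perhaps because warmer cells accumulate more PI(4,5)P2. This cuvette holds purified protein and a fixed supply of lipid, so no cellular response can compensate for the mutation.

Fit the folded and unfolded baselines, convert each signal to fraction unfolded, and read the temperature at which that fraction reaches one half. Report the difference between the midpoints with its uncertainty across replicates. The lower midpoint identifies the less thermally stable domain in this buffer.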